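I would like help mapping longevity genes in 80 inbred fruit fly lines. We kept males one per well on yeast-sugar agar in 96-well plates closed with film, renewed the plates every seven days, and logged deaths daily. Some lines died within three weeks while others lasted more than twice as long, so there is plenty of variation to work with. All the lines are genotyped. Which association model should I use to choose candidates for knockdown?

Death times from sealed wells can reflect tolerance of condensation as well as ageing, and that tolerance differs between lines. Any association model could therefore map survival among droplets.

First, for each line and each day since transfer, divide deaths by the flies alive that morning. Rates that climb weekly and drop after renewal implicate housing, although they cannot prove water is responsible. Retest short- and long-lived lines with new plates every 2–3 days, since roomier wells will not help. If the gaps shrink, remeasure the whole panel on that schedule before mapping.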